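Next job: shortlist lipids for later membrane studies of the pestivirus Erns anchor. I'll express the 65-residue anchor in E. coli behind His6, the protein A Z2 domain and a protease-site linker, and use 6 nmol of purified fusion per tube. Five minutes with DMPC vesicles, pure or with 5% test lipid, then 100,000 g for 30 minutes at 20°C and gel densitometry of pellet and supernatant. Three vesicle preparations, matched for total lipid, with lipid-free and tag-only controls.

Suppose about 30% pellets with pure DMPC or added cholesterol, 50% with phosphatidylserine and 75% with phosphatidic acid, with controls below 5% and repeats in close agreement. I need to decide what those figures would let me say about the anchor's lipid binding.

We can first turn the percentages into bound-to-free ratios: about 0.43 for DMPC or cholesterol, 1 for phosphatidylserine and 3 for phosphatidic acid. Those are roughly twofold and sevenfold gains in apparent partitioning.

Could Z2 produce that? The tag alone and the lipid-free fusion both pellet below 5%, so neither tag binding nor spontaneous precipitation approaches our signal. An attached tag could shift overall affinity through bulk or charge, but it is the same in every tube. To invent the ranking, it would have to discriminate severalfold between headgroups despite barely binding by itself, which is unlikely.

Does anything run out? Our 6 nmol is roughly 100 µg of fusion, with 4.5 nmol bound at most. If we use, say, 1 µmol of lipid, about 25 nmol of test lipid faces outward on unilamellar vesicles. With much less, sites could become limiting, but that would tend to compress the differences. Five minutes should also be ample for a helix to associate with a surface, and contact continues during the spin.

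What about the vesicles themselves? At 20°C, DMPC is below its transition near 24°C, so we are measuring binding to ordered membranes, and additives can alter packing as well as charge. That limits extrapolation, although cholesterol changes packing without increasing binding here. The ordered lipid is also dense, which helps it pellet. For recovery alone to explain the result, phosphatidic acid vesicles would have to pellet 2.5 times as completely, whereas added charge usually disperses vesicles.

We can therefore say that the anchor, as a fusion, binds DMPC membranes and favours anionic additions, with phosphatidic acid ahead of phosphatidylserine and no detectable effect of 5% cholesterol. We should shortlist phosphatidic acid first and phosphatidylserine second. These figures do not establish dissociation constants or a specific headgroup site, which are questions for the later work in fluid membranes.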